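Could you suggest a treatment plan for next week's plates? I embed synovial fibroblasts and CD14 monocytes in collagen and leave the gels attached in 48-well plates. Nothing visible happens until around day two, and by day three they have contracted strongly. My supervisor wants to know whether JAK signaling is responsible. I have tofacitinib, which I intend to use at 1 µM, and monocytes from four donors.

Most people would add the drug once at casting, but that can leave contraction untouched when addition at 24 h would largely stop it. TGF-β receptor blockers tend to need the earlier slot, so schedules don't transfer between pathways.

Give each donor vehicle, 0 h and 24 h triplicates. Keep that last set drug-free for a day, check that contraction hasn't started, then pipette tofacitinib into the existing medium. Its 72 h area versus vehicle is your main comparison. Redosing from casting may not be equivalent. The best hour isn't established, so try nearby times and check that phospho-STAT3 falls before trusting a negative.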